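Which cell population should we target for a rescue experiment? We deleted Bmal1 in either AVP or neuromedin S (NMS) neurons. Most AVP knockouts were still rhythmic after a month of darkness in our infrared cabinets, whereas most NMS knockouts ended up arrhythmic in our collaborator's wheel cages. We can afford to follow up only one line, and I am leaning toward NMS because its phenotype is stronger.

Whether a weak rhythm persists can depend on what you record and when you score it. AVP knockouts typically hold on to a weak home-cage rhythm, but on wheels most become arrhythmic after roughly 10–20 dark days. NMS knockouts also lose running rhythms gradually, while resembling AVP knockouts in home-cage activity and temperature. Your ranking could therefore reflect the equipment. Wheels aren't a dependable boost for a feeble clock, and agreement between assays on period in robust mutants doesn't validate this comparison.

Before choosing, put both lines and their controls through the same four-week protocol. Collect motion and running together, ideally adding wheel-free groups. Apply a chi-square periodogram to every animal's opening ten days and closing ten days, and inspect the actograms. Make sure controls score as rhythmic at that window length and mutants haven't just quit running.

Then compare rhythmic fractions within one readout and one window. Favor NMS on severity only if the difference survives. Reports from different labs are mixed, so verify the pattern in your own lines.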